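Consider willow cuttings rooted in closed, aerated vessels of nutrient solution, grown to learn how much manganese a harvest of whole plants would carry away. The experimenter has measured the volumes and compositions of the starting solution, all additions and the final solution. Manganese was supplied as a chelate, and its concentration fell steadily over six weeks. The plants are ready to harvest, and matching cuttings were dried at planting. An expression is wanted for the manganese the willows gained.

A quick subtraction of final from supplied manganese would credit the willows with every milligram that left solution, including any that never reached them. Conservation of mass shows the error.

Let I be total input, found by summing measured concentration × volume over the starting solution, refills and pH additions. At harvest, that manganese is dissolved, in the plants or elsewhere. With final concentration C, final volume V, plant gain U and remainder X, we have

I = CV + U + X.

Depletion D is therefore

D = I − CV = U + X.

Solution data supply one equation with two unknowns. For most nutrients, X is small enough that D approximates U. For manganese in hydroponic crops, X ranges from zero to over half of D, and it can be large despite chelation and pH held at 5.8. Its size for these willows is unknown. Water data alone thus establish only U ≤ D, and no fixed multiplier converts one into the other.

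U needs its own measurement. Separate young leaves, mature leaves, wood and roots, since their concentrations differ. Dry and weigh each fraction to obtain m in kg, and analyze it to obtain c in mg/kg. Analyze the saved cuttings likewise to estimate starting content B. Then

U = Σ(m × c) − B.

The sum itself is what a whole-plant harvest carries away. Because it includes roots, root storage cannot explain any remaining gap.

Finally, test the budget for manganese and several other elements with

Recovery = (U + CV) / I.

Volume or drying errors shift elements together, while a single value above 110% calls for rechecking the fresh solution. If the others lie between 90 and 110% and manganese is low, report X as unaccounted for. Precipitation or microbial oxidation could be responsible, but neither is confirmed. Analyzing an acid rinse of the vessels may help locate it.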